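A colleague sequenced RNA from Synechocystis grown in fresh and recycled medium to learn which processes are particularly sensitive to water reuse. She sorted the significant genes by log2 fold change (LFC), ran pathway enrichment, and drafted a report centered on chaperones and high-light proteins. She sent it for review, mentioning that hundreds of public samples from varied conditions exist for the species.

Those genes swing readily under many conditions, so her ranking may conceal unusual shifts in constrained pathways. She should estimate each gene's plasticity as its standard deviation of log expression across the public samples, corrected for mean expression. If |LFC| rises with plasticity, she should fit log10|LFC| against log10(plasticity) by LOESS, separately by direction. Enrichment can then be rerun on sign(LFC) × (10^e + 10^m), using residual e and mean fitted value m. Pathway-level evidence for this correction is limited, so she should present both rankings and test new hits independently.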